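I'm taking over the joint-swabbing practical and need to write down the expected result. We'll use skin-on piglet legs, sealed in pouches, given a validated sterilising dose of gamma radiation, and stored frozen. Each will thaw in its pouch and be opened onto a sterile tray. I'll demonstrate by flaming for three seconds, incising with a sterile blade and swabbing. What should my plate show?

A quick pass of heat over a creased surface, followed by a cut through it, ordinarily invites carry-over from places that the heat missed. Thawed piglets prepared like this often yield mixed growth, probably from bacteria sheltering among hairs and folds.

But there must be living bacteria to shelter. These legs are sterilised throughout, inside packaging that stays closed until use. Nothing is left to multiply during the thaw or to be pushed into the joint, however unevenly I flame.

I'll keep the demonstration as it stands, with three seconds of flame, a fresh blade and a swab kept clear of the cut edges. The expected result is no growth, and any colonies would point to handling or materials after the pouch was opened.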